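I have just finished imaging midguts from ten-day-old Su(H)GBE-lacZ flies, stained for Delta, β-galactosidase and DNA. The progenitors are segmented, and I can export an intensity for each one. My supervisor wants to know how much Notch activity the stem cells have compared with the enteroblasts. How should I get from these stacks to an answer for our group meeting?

A quick export would put stem cell activity at essentially zero, and that would be wrong. These cells have low baseline activity that Su(H)GBE-lacZ misses. Present your stacks as showing enteroblasts, and propose repeating the measurement with E(spl)mβ-lacZ, which generally gives faint stem cells beside much brighter enteroblasts.

You will need mβ flies, mβ flies with Notch RNAi, and flies without lacZ. Restrict knockdown to adults using Dl-Gal4 and temperature-sensitive Gal80, moving every group from 18°C to 29°C for up to seven days. Match reporter copy number.

Keep your staining panel, assign progenitor identity by Delta, and optimise imaging for the dim cells. Saturated enteroblasts need a second, cross-calibrated exposure. Erode your three-dimensional masks and report each mean minus the median of equivalent lacZ-free cells, without a positivity cutoff.

Trust the faint signal once RNAi abolishes it and normal stem cells lacking bright neighbours still show it. Even then, avoid quoting an activity ratio, since support for this reporter is only qualitative.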